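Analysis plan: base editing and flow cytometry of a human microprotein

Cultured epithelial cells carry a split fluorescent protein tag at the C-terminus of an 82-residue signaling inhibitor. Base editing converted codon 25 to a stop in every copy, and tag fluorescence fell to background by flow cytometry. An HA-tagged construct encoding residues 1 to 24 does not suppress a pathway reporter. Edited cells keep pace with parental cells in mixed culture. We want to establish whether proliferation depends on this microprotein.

The usual approach would count nonfluorescent cells as knockouts and cite the inactive HA construct as confirmation, but neither observation tests what the edited cells make. Their ribosomes stop before the fluorescent tag, releasing an untagged 24-residue peptide. A peptide this short may be fully functional even when its HA fusion is inactive, making a needed protein appear unnecessary.

1. Map the possible products of the edited locus, counting the upstream peptide and anything initiated at later in-frame starts.
2. Generate a line that can make none of them. Delete the coding region without disturbing overlapping genes, or remove all in-frame starts. A stop at codon 2 is suitable if it leaves no downstream product.
3. Run the decisive comparison in that null background. Introduce untagged wild type, the exact codon 25 allele with nothing fused to its peptide, a construct making no peptide, and empty vector. Match the transcripts closely so that RNA differences do not confound the result, and read the pathway reporter in one cytometry session.
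4. Normalize to a transfection marker and compute (null − mutant)/(null − wild type). Scores around one or higher mean that suppression survives the edit. Scores around zero support loss of that function.
5. Compare the HA fragment with the same construct lacking HA, and discard the fusion data if they disagree. Relocating or exchanging the tag is no substitute, since the new fusion could also be inactive.
6. Repeat the mixed culture with the null line. If only that line falls behind, test whether the untagged fragment restores proliferation. If it keeps pace too, the microprotein is dispensable in these culture conditions.

This precaution rests on narrow evidence from plasmid expression and may not affect this locus. Pending these tests, describe the cells as truncated at codon 25 with no detected defect, and leave the requirement open because their peptide may function.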